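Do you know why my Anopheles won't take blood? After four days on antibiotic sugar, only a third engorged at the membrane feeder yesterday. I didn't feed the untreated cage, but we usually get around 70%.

My best bet is that they were still full of sugar. Remove it about 12 hours before feeding, leaving water with the antibiotics in it. Alternatively, the treatment may have weakened them, directly or by putting them off drinking. Lethargy, shrunken abdomens or extra deaths would suggest this, in which case shorten the fast and lower the dose, or allow a day or two on sterile plain sugar.

Without the untreated cage, though, you can't exclude a bad feeder day. Feed both cages side by side, matched for age and fasting, with fresh blood at 37°C for 30 minutes in darkness. Rub a thinly stretched membrane on your skin first, unless they must stay sterile. If both feed poorly, suspect the setup. If only treated females do, suspect the antibiotics.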